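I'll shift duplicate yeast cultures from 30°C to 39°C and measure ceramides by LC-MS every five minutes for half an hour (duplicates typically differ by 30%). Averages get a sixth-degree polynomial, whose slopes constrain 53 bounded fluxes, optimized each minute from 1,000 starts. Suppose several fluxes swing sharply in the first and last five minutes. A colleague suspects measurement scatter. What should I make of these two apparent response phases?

These swings should not be read as two response phases. My colleague is probably right, because this fit turns scatter into just that pattern.

There are seven time points, and a sixth-degree polynomial has seven coefficients, so it passes through every average without smoothing anything. Duplicates differing by 30% leave each average uncertain by roughly 15–20%. The polynomial accommodates those errors by bending hardest near its ends, where slope errors are roughly ten times those at the midpoint. The fluxes must reproduce those slopes, so they will swing in the first and last five minutes. Bounds only cap the swings, and 1,000 starts only find better fits to the same faulty slopes.

A real early response is plausible, but this analysis cannot establish it. I should refit with a smoothing spline or low-order curve, then rerun the flux estimation on resampled data, including flat time courses with the same scatter. Any feature that survives needs confirming with more cultures, denser early sampling and time points beyond 30 minutes.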